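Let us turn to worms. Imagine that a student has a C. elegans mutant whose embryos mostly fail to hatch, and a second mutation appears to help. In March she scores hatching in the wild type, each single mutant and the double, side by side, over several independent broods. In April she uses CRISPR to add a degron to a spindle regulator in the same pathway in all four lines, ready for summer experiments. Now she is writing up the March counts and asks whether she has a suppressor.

Some of you will have paused at the word degron, and it is worth recalling why. Such a tag can strip away much of a protein before anyone adds auxin. Healthy animals may cope while a mutant responds strongly, so putting the tag in every line does not make its effect drop out. When the scored animals carry one, you measure the protein and compare mutants with and without it.

But look at the calendar. She counted in March and edited in April. The embryos in her table made the ordinary, untagged protein, and a later edit cannot reach back to alter their hatching.

So she does the usual thing. For every brood, she divides hatched embryos by eggs laid. She averages within each genotype and subtracts the original mutant's value from the double mutant's, with a confidence interval based on variation among broods. The wild type and the other single mutant tell her what the second mutation does alone. If the double clearly hatches better, she has a suppressor and should say so.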